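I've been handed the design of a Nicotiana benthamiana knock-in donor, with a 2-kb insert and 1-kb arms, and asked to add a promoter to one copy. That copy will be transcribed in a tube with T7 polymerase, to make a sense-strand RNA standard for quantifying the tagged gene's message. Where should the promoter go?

My reflex is left end, reading forward, and choosing a layout by reflex can hide a benefit that only another layout gives. When the goal is more knock-ins, U6 can inexplicably fail on the left and help from the right, so both need trying.

That uncertainty concerns repair inside plant cells. My product is the RNA itself, made in vitro, and the promoter's direction dictates which strand I get. Reading backward would give antisense.

The usual layout is therefore correct. I'll put the T7 promoter before the left arm, reading forward, linearise beyond the right arm, and transcribe. Then I'll remove the template with DNase, purify the RNA and quantify it.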